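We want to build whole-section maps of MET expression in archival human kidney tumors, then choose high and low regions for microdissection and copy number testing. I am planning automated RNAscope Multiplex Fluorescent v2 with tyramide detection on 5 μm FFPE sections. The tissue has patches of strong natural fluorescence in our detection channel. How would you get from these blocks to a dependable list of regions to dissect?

Your choice of regions will depend most on how you remove those patches. They can hide true spots or supply false ones, so you could end up dissecting according to background. Photobleach them, and do it between AMP3 and the first HRP reagent.

It is tempting to get bleaching over with before the probes go on. Staining suffers when you do, although the case for that is so far anecdotal. Waiting until the end puts the dyes at risk. The midway position gives machine-countable spots in kidney tumor sections prepared like yours.

For the staining, take the slides through hybridization and AMP1–3, and dip them in PBS. Make up PBS with final concentrations of 4.5% hydrogen peroxide and 24 mM sodium hydroxide. Submerge the slides flat in a clear dish and light them on a white lightbox for 30 minutes. After thorough washes in sterile deionized water and wash buffer, carry on with the channel's HRP reagent and dye.

Before committing scarce material, find out whether your counts survive, because signal recovery hasn't been pinned down. Cut four serial sections, two for POLR2A and two for the negative probe dapB, and bleach one of each. Scan and analyze all four alike. Within each treatment, subtract dapB spots per cell from POLR2A spots per cell, so that vanished specks aren't mistaken for lost transcripts. Accept the bleach if that difference holds, the patches fade and dapB is clean. If the difference shrinks, a shorter bath at the same stage is the first thing to try, though it will need its own test.

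For the maps, segment the cells, divide the tumor into equal tiles and calculate MET spots per tumor cell in each. Performance on scarce transcripts is uncertain, so don't read an empty tile as proof of no expression. Dissect high and low regions only where adjacent, identically bleached sections show good POLR2A and clean dapB.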